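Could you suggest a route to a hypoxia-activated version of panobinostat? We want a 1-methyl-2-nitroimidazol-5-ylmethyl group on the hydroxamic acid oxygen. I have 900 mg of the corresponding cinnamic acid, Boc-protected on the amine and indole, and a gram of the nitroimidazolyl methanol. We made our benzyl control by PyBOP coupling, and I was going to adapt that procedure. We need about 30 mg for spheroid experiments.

Make the protected hydroxamic acid first, then attach the nitroimidazole by alkylation. Adapting your benzyl procedure would require O-(1-methyl-2-nitroimidazol-5-ylmethyl)hydroxylamine, which is too unstable to build a route around.

1. Activate your acid with carbonyldiimidazole (1.5 equivalents) in dry THF for one hour at room temperature. Add hydroxylamine hydrochloride (2 equivalents) and stir for 18 hours.
2. Convert the alcohol to its chloride, handling it as a potent alkylator.
3. Treat a pilot portion of hydroxamic acid with sodium hydride in dry DMF at −5 °C for 20 minutes, then add the chloride. Start with 1.0–1.1 equivalents of each. Stir for 18 hours, allowing it to reach room temperature. With your nitrogens protected, expect 70–85% of the O-alkyl product. Sodium hydride in DMF can run away, so work small and never heat it.
4. Deprotect with trifluoroacetic acid and triisopropylsilane in dichloromethane for about an hour, then purify by reversed-phase HPLC.

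Confirm the oxygen-bound methylene by carbon NMR and check for free panobinostat by HPLC. An overall yield of 20–30% would comfortably cover your needs.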